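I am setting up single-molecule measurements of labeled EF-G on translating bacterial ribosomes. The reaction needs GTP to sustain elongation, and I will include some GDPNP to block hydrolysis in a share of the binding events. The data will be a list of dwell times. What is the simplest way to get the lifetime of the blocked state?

Most people would pick one mixture that gives plenty of stalls and quote their duration. However, EF-G seems to escape by trading GDPNP for GTP while bound, so competing analog can stretch that duration severalfold. Instead, run GDPNP:GTP at 1:9, 1:2 and 3:1, plus GTP alone, at one total concentration. Fit two exponentials to each condition independently, accounting for photobleaching, and plot the slow lifetime and slow fraction against the ratio. A rising fraction alone is consistent with an intrinsic lifetime. A rising lifetime points to exchange, so quote it with its mixture.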